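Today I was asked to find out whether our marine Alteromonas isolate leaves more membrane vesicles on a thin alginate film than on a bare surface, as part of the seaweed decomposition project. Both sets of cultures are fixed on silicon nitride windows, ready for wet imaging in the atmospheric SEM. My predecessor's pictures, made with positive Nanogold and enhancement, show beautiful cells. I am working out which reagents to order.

Those beautiful cells tell me little about vesicles, which gold alone can leave nearly invisible. I need metal in their membranes too. After enhancement, I'll work in the hood, washing between stains: 2% osmium tetroxide with 1.5% potassium ferricyanide in calcium-containing cacodylate for 20 minutes, 1% thiocarbohydrazide for 20, 2% osmium tetroxide for 30, 2% uranyl acetate overnight at 4 °C, and 0.4% lead citrate for 2 minutes. I can't assume this transfers to Alteromonas, so I'll check purified vesicles with and without counterstaining, alongside a stained alginate blank.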